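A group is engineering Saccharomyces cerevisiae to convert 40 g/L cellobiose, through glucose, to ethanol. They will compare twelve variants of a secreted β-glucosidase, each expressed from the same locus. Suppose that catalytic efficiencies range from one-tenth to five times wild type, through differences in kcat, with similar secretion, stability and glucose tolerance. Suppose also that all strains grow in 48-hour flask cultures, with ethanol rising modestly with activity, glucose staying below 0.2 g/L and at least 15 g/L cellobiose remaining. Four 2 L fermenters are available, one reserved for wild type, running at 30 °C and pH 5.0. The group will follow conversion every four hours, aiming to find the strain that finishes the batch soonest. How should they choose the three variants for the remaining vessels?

My first inclination is to take the three most active variants, but that only works if hydrolysis still limits conversion at the top of the range. If the yeast were already the bottleneck, a faster enzyme would simply release glucose sooner than the cells could use it, and a spread of activities would be a better bet.

The flasks give me that comparison. Glucose stays below 0.2 g/L in every strain while at least 15 g/L cellobiose remains, so even with the best enzyme, the cells consume glucose about as fast as it appears. That points to supply as the limit. It also leaves little reason to fear glucose inhibition or repression favouring an intermediate variant.

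Could catalytic efficiency misrank the enzymes at high substrate concentration? It could if the differences came from Km, but they come from kcat, so the advantage should hold from 40 g/L down through the end of the batch. Similar secretion, stability and glucose tolerance remove the other obvious routes to a reversal, and a higher kcat costs the cell no extra protein. Each strain has its own vessel, so weak producers cannot benefit from strong ones.

I do pause over ethanol rising only modestly across a fiftyfold activity range. Respiration and biomass formation at low glucose could absorb some of the gain, so I wouldn't promise a fivefold faster batch. Still, the trend is upward, with no sign of an intermediate optimum. If controlled pH lets hydrolysis catch up with uptake in the fermenters, I would expect the best strains to finish close together, which is no reason to spend a vessel on a slow one. Spanning the range would map the response, but the goal is the earliest finish.

I would run the three variants with the highest catalytic efficiencies against wild type, and I am fairly confident that this set contains the fastest strain.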